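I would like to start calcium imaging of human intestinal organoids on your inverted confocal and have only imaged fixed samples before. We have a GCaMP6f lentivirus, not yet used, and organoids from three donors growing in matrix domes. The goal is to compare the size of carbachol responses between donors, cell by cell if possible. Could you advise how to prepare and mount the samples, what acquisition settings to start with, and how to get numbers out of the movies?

I would make a stable GCaMP6f line from each donor, then image small organoids in a thin layer of matrix on glass. Allow four to six weeks for the lines. Dissociate to small clusters, spin with virus and 8 µg/ml polybrene at 600 g for an hour at 32 °C, incubate for about four hours, and re-embed with 10 µM Y-27632. Select after three days if the vector allows. Try one donor first, and keep the lines polyclonal.

Two or three days before imaging, seed fragments in 10 to 15 µl of matrix spread across a #1.5 glass-bottom chamber. Tall domes put organoids beyond the objective's reach and slow drug arrival. Match size, medium and culture age between donors. Carbachol acts basolaterally, so bath addition works. If movement defeats single-cell tracking, monolayers are easier, though basolateral access is poorer.

Equilibrate for 20 minutes at 37 °C in HEPES-buffered saline with calcium and glucose. Start with a 20x objective, 488 nm at about 1% power, 500 to 550 nm detection, a pinhole of 2 Airy units and 512 by 512 pixels, taking one plane through the middle at 1 to 2 frames per second. Resting cells should look dim, leaving room for a tenfold rise. Record a minute of baseline, gently add an equal volume of warm 200 µM carbachol for 100 µM final, and record for five minutes. Finish with 5 to 10 µM ionomycin to confirm the sensor responds. Include a buffer-only addition, use a fresh well each time, and then try 1 to 100 µM to find a submaximal dose.

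In Fiji, correct drift, outline cells by hand or with Cellpose, and export mean intensities. Subtract background and calculate (F − F0)/F0, where F0 is the baseline mean. Lentiviral expression varies, and this ratio may understate responses in the faintest cells because their F0 includes autofluorescence. To check, image untransduced organoids and all donors at identical settings and plot peak against F0. If cells barely above the untransduced level give smaller ratios, report them separately and compare donors over a matched brightness range. Report peak, area and percentage responding. Aim for five to ten organoids per donor in each of three passages, imaging all donors on each day, and use passages, rather than cells, as replicates.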